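A tiny bead, held by a laser against one of the cell's protein tracks, tugs in the same direction time after time. It seems to carry one kind of motor. Let it tumble and set it down again, however, and it may pull the opposite way, probably because different motors now reach the track.

Many observations from one starting position can amount to a single trial.

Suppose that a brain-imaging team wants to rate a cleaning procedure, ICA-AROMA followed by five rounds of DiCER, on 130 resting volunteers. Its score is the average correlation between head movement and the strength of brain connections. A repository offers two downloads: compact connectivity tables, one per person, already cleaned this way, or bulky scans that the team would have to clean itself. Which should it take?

The tables preserve one outcome of a process that could have gone otherwise, and no reanalysis of that outcome will reveal the alternatives. ICA-AROMA begins separating signal from noise with a random guess, much as the bead lands on an arbitrary face. Resampling the tables is like counting more tugs. The team could confidently praise or dismiss the procedure on a chance result.

One might expect so many volunteers to cancel the randomness. They do not, and DiCER magnifies it, so that the same scans can score anywhere from about −0.07 to +0.06. The team should take the bulky download, run the whole cleaning procedure about ten times from different random starts, score each run separately, and publish the mean and range.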